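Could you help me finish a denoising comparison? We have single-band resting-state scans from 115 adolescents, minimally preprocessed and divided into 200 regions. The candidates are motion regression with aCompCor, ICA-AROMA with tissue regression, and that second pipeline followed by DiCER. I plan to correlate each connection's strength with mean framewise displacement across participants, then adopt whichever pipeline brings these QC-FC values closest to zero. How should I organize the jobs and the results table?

A table built from one run per pipeline could name the wrong winner. ICA-AROMA starts randomly and removes different components each time. Those differences do not average out across a cohort, and DiCER amplifies them because it builds its regressors from whatever remains. At your sample size, signed mean QC-FC can shift by around 0.1 between runs, enough to change its sign. Fixing the seed only preserves one arbitrary result.

1. Freeze the participant list, minimal preprocessing, parcellation and each candidate's DiCER settings. Run the deterministic aCompCor pipeline once.
2. Run ICA-AROMA about ten times per adolescent with different recorded seeds. Confirm that the decompositions differ, since caching or a default seed can silently duplicate them.
3. Take each repetition separately through tissue regression, DiCER where used, filtering and connectivity estimation. Estimate fresh tissue signals and DiCER regressors every time.
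4. Calculate QC-FC for each repetition of the cohort. Keep the signed mean and the median absolute value, because opposite signs cancel. Averaging connectivity matrices first would test a different pipeline.
5. Put each summary's mean, minimum and maximum in your table. With K repetitions and standard deviation s, add runs until s/√K is small beside the gap between candidates. Anyone running the pipeline once still faces the whole range.
6. If a competitor lands inside that range, say that the ranking depends on the run. For sampling uncertainty, bootstrap the run-averaged difference, using the same resampled participants for both pipelines.
7. Try one to five DiCER iterations. In every repetition, check the rank correlation of QC-FC with inter-regional distance and a measure of preserved signal, since extra iterations can tighten QC-FC while harming other qualities.

The evidence on the size of this variation is limited, so base your choice on the spread you measure, and keep all repetitions for any later analyses.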